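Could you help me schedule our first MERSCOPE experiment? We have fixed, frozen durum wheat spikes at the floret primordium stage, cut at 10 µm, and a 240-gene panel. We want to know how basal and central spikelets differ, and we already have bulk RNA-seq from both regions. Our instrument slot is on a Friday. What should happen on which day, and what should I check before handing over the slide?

Young wheat sections can decode well without ever turning transparent, most likely because clearing leaves their cell walls in place. If you wait for the tissue to vanish, as animal protocols advise, you may miss Friday with a perfectly good slide.

The week before, take a 10× DAPI-channel picture of the unstained sections. Photobleach them in 70% ethanol for 3–8 hours, going longer if a picture at the same settings still looks bright. Then time hybridization so that you can embed on Monday.

After embedding, start proteinase K in clearing buffer at 47 °C. On Tuesday, switch to buffer without enzyme at 37 °C, however visible the spikes remain.

On Friday morning, look at autofluorescence again, allowing 3 hours for extra bleaching if it is strong. Stain with DAPI and PolyT and check that staining took. Hand over the slide if background is down and nuclei are easy to distinguish.

These timings have not been optimized, and there is no established brightness threshold. Save your pictures, then use blank barcodes, marker positions and agreement with your RNA-seq to learn what was acceptable.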